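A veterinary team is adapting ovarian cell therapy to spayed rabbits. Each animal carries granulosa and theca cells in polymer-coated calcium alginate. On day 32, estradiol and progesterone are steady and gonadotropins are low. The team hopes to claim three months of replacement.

Would continued gonadotropin suppression and healthy explants justify the claim?

No. In rats, both can persist while estradiol diminishes from approximately day 40-60.

What should the team measure?

It should track estradiol weekly through day 90, alongside progesterone. Findings conflict across labs without a known explanation, and rabbits need their own verification.

What if estradiol diminishes but progesterone holds?

Suspect the gel, possibly its calcification, first, because luteinization should increase progesterone. Look for mineral and test strontium against calcium in matching capsules. Strontium may prevent both problems, but support remains preliminary.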